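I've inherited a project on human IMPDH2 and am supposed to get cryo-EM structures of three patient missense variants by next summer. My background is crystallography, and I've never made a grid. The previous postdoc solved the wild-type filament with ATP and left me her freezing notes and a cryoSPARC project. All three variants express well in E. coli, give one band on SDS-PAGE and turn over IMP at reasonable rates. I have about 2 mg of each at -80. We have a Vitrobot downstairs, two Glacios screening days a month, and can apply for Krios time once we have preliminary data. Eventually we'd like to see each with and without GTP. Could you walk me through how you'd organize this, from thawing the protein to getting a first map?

Start with negative stain, because IMPDH2 variants can change filament assembly even with normal activity. Thaw one aliquot each, spin, gel filter into her buffer, and compare with wild type without nucleotide, with ATP, and with ATP plus GTP. Assay GTP inhibition too, since several disease variants escape it. Locate each substitution in her structure, as interface changes may prevent polymerization, especially if they also lower the melting temperature.

Meanwhile, learn the Vitrobot on wild type using her notes, and reprocess her data for practice. Then freeze your best variant, six to eight grids bracketing her concentration and blot time. Use 1 mM ATP, adding 2 to 5 mM GTP to half.

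Screen for thin ice and separated filaments or particles, then collect 1,000 to 2,000 Glacios movies. For interface variants, blob-pick first, since filament tracing misses free octamers and tetramers. Wherever filaments appear, follow her workflow, switching to octamer-centered single-particle refinement if they bend or fall apart. Aim for a map by month three to support your Krios application.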